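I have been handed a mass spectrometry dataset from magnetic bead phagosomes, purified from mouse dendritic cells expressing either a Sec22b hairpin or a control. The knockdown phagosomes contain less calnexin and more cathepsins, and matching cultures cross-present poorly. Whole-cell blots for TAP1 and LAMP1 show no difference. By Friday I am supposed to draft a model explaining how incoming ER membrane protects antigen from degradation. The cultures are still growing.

Lower calnexin supports reduced ER input, but does that explain the cathepsins? This knockdown can also wipe out most storage endosomes, which those blots would miss. Without their insulin-regulated aminopeptidase (IRAP), phagosomes mature early and cross-presentation suffers even with ER input intact.

I can search the protein list for IRAP and syntaxin 6, but pooled phagosomes cannot tell me whether the compartment has disappeared from cells. I need both markers co-stained with Sec22b, imaged below saturation through ten or more confocal planes at constant settings. Then I will plot them against Sec22b cell by cell, checking syntaxin 6 inside and outside a Golgi mask too.

If neither drops, I can probably set this aside. If both track Sec22b downward, my model needs two possible routes. I would then compare maturation and calnexin recruitment with IRAP-knockout phagosomes, since an inhibitor would not mimic the faster maturation.

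I should call this only a possible confounder, given that it rests on one unrescued hairpin. I will request an shRNA-resistant construct to see whether endosomes and presentation recover together.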